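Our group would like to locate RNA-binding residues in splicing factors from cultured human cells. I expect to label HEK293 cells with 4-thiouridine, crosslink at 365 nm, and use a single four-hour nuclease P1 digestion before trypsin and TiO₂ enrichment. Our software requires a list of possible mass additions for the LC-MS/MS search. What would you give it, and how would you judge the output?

Give it +306.0253 Da for 4-thio-UMP − H₂S, and test +385.9916 Da with it. P1's usual products don't justify excluding that second, two-phosphate mass. In 4-thiouracil-labelled yeast crosslinked at 350 nm, it tops the identifications after two long P1 digests and TiO₂, with the extra phosphate mainly on the nucleotide. That order may or may not carry over to human cells and your shorter digest.

Allow two missed trypsin sites and make parallel searches that differ only in the heavier adduct. At a 1% false discovery rate, look for newly assigned spectra with strong fragment series.

Where those fragments show phosphate on a serine, threonine or tyrosine away from the crosslink, report a crosslinked phosphopeptide. If you can't tell, split a sample before enrichment. Mock-treat half, and give the rest 800 units of lambda phosphatase (1 hour, 30°C, pH 8.0, 2 mM MnCl₂, 2 mM DTT, 1 mM EDTA). An adduct that survives while ordinary phosphopeptides drop is supported as a class.

Adopt +385.9916 Da if it earns you convincing extra matches, and otherwise leave it out of this analysis.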